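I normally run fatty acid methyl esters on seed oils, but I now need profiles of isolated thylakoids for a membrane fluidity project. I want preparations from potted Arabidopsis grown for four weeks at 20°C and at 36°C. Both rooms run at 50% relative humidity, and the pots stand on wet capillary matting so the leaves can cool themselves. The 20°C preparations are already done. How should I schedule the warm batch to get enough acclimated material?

Schedule a humidity check before you sow, because the warm room as set may give you almost no leaves to grind. Arabidopsis spending weeks above about 32°C should have at least 80% relative humidity. At 36°C and 50%, the vapor pressure deficit is about 3 kPa, and wet matting cannot ensure that small roots meet that demand. At 80%, it is about 1.2 kPa, matching your finished batch.

1. Humidify the hot room until a logger at pot level stays at or above 80%, and confirm that it still reads 36°C.
2. Grow a trial tray and watch for new leaves. The threshold comes from a single laboratory, and water stress is only the likely explanation.
3. Establish the main batch in cool conditions as you did the first, then keep it humid throughout the heat treatment.
4. Isolate thylakoids from expanded leaves at four weeks, and run your usual methyl ester analysis. Harvesting in the first few days would understate acclimation.

Keep seed stock plants in the cool room, since those at 36°C will be sterile.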